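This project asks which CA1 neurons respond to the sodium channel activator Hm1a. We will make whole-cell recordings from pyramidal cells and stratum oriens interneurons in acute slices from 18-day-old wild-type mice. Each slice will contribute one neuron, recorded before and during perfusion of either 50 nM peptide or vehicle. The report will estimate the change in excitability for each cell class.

The primary outcome will be the change in synaptically evoked spike probability at a fixed stimulus intensity. Spike counts during one-second somatic steps will be secondary, because they can stay flat in responsive cells, probably because somatic injection bypasses dendritic amplification.

Cells will be kept near −60 mV in current clamp, with at most 50 pA of holding current and no synaptic blockers. We will adjust Schaffer collateral stimulation until ten shocks at 1 Hz evoke four to six spikes, then repeat that exact stimulus after wash-in. At this operating point, a few millivolts can convert failures into spikes. Only afterward will we restore 50% firing and divide the new intensity by the original, with ratios below one indicating greater excitability.

We predict increases in both classes despite intact inhibition, so pyramidal cells will not serve as negative controls. Each class will be compared with its time-matched vehicle group, since ten trials cannot reliably classify individual neurons. Fiber volley and field EPSP slope will be monitored for changes in input.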